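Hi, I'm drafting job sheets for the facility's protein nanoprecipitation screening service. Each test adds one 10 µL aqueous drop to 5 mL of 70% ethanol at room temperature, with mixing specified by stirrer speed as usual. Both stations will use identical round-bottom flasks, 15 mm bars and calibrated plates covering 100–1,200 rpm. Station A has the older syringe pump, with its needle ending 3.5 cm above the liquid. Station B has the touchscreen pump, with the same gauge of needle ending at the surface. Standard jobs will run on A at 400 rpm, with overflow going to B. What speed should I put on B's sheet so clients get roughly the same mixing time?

The rpm on the sheet tells us how fast the bar turns, while the protein responds to how fast its drop is dispersed into ethanol, whatever supplies the motion. Identical flasks, bars and volumes on calibrated plates give us the same background flow at 400 rpm. The drop is only 0.2% of the bath, so it barely changes the bulk composition, and the pump's age matters little if it delivers the right volume.

That leaves us with how the drop arrives. On A it falls 3.5 cm, so we get an impact speed of √(2gh), about 0.8 m/s. The tip of a 15 mm bar at 400 rpm moves at only about 0.3 m/s, and most of the liquid moves more slowly. A 10 µL drop is about 2.7 mm across, so it travels its own diameter in roughly 3 ms, against 150 ms for one turn of the bar. We should expect the impact to deform it and drive it below the surface, doing much of the early mixing just as precipitation begins.

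On B we lose that impact. With the needle touching the surface, the liquid may also bleed into the bath as the pump advances, without ever forming a free drop. Density and surface tension differences will help disperse it, but they act on A too, so we cannot count on them to close the gap.

Could we compensate with speed? Matching the bar tip to the impact velocity gives about 1,050 rpm, which the plate can reach. But steady swirling does not reproduce a local impact, and the deeper vortex would pull the surface away from the needle, changing delivery again. We have no sound conversion from fall height to rpm.

As it stands, B risks slower initial mixing and different particle sizes, and a guessed speed would not reliably fix that. We should put 400 rpm on B's sheet and require its needle to be raised to 3.5 cm above the liquid, over the same landing spot as on A.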